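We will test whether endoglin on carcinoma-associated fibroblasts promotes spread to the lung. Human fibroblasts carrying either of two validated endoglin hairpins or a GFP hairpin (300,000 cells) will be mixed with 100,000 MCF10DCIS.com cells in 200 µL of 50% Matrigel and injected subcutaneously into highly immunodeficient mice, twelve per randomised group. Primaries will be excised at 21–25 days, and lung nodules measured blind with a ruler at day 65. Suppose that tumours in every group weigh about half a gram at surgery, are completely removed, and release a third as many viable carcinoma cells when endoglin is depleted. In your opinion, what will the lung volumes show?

The main interpretive question is whether endoglin depletion could reduce metastasis merely by slowing primary growth, since smaller tumours generally shed fewer cells. That would require the knockdown tumours to be smaller, and here all groups weigh about half a gram when removed within the same short window. The threefold difference in viable cells released therefore reflects less dissemination from the same mass of tumour. Complete excision also prevents residual primaries from seeding the lungs unequally afterwards.

Lung burden then depends on how many cells arrive, what fraction establish colonies, and how fast those grow. The carcinoma cells are the same in every group, and the manipulated fibroblasts are largely removed with the primary, so there is no particular reason to expect different colonisation or growth rates. All groups have about 40–44 days after surgery for outgrowth. A third as many seeds should thus give roughly a third as many nodules of broadly similar size.

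Ruler measurements are coarse and miss microscopic deposits, but blinding keeps that error comparable between groups. Metastatic burden also varies widely among mice, so the observed ratio will be approximate, and some animals may have no visible nodules.

I expect total lung nodule volume to be lower with both endoglin hairpins, at very roughly a third of the GFP-hairpin value, mainly through fewer nodules. That would support fibroblast endoglin promoting spread to the lung independently of primary tumour size.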